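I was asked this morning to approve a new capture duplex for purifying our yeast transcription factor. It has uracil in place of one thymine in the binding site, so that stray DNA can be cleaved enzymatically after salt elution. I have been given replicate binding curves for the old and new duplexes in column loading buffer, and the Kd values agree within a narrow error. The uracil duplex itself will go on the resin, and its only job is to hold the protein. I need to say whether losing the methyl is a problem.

A Kd reports the overall stability of whatever complex forms, however the protein achieves it. Equal values could therefore conceal a lost methyl interaction that has been offset by a change in conformation. That would worry me if I were using uracil to infer how the factor reads its natural site. I would then want a cytosine and 5-methylcytosine pair, plus footprints of naked and occupied DNA.

Am I making that inference? I am not, because the duplex that was measured is the very one we will use, in the same buffer. Net affinity is exactly the property I need, and nothing in my decision assumes that the two complexes look alike. The direct comparison is enough.

I will check that both curves reach a plateau and that the probe concentration was well below Kd. Then I will report Kd(U)/Kd(T) with its error and approve the duplex for coupling. My entry will say that the substitution has little net effect on affinity under loading conditions. I have no reason to order more oligonucleotides.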